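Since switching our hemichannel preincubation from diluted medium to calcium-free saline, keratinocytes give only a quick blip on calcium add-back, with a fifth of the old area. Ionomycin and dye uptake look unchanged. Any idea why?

Most likely the saline leaves the cells too short of calcium. In keratinocytes, add-back can give a brief spike, probably influx before the hemichannels close, then a broad wave peaking at two to three minutes that supplies most of the area. Diluted medium often leaves enough calcium to preserve that wave. Without it, you get only the blip, however well the channels open. Drained ER stores may be the reason, though that is uncertain. Dye uptake doesn't depend on the stores, and ionomycin in high calcium swamps the difference, so both can look normal.

Calculate how much calcium your diluted medium contained and add that to the saline, leaving out any EGTA. If you can't reconstruct it, try 40, 60 and 100 µM, since even 20 µM can be too low. Choose the level that restores the wave and best separates blocked from unblocked cells. Shortening the preincubation to five minutes may also help.

The next possibility is that you lost something else from the medium. Glucose, amino acids and any serum or growth factors can all support a sustained response, partly through ATP release and purinergic signaling. Include 5 to 10 mM glucose and match the old magnesium. Also check pH and temperature, since bicarbonate saline turns alkaline in room air. Using 10 to 20 mM HEPES at pH 7.4 prevents that. Make sure the final calcium still reaches 1 to 2 mM too, as the wave needs more than roughly 0.5 mM and any chelator will take its share.

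To separate these in one session, compare the old medium, the new saline, saline with matched calcium, and saline with matched calcium plus glucose. Rescue by calcium alone points to calcium deprivation, while rescue only by medium points to another ingredient. You can test the stores directly by adding 1 µM thapsigargin in calcium-free solution at the end of each preincubation, where a smaller release means emptier stores. Compare raw baselines as well, because a higher starting fluorescence shrinks ΔF/F0.

If saline won't reproduce the response, go back to diluted medium, and don't pool results from the two protocols. Whichever you keep, include a hemichannel blocker and cells lacking the connexin, because the larger signal is only useful if it depends on your channels.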